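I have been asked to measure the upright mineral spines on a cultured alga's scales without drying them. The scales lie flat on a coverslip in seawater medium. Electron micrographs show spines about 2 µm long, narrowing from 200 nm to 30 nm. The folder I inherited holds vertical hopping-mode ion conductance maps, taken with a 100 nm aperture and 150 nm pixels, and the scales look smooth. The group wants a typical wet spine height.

These maps record wherever the current fell to the setpoint. My spines have tiny tips and walls about 2° from vertical, so they may obstruct almost nothing until the pipette reaches the scale. They could vanish outright instead of looking broadened.

I will tilt the pipette and hopping axis to about 33° above the coverslip so that the opening faces the walls, then measure heights after rotating into coverslip coordinates. Evidence for this effect is thin, so I will first try a known needle array and check it for damage.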